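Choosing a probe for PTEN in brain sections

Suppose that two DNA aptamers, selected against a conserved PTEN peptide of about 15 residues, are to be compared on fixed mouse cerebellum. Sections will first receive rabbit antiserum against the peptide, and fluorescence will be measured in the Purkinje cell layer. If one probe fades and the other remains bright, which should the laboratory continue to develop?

Staining fades when antibodies cover the site that an aptamer needs. Polyclonal antiserum can mask one site on this peptide while leaving another free, and that is the likely reason a true binder keeps staining. If the probes label different compartments, however, poor antibody access or binding to another protein could also explain the contrast.

Test for a free site directly. Coat protein A beads with immune or pre-immune antibodies and wash. Incubate each preparation for an hour with or without 3 µM peptide, then for an hour with 1 µM aptamer, washing three times after each incubation. Elute in 0.15 M NaOH, neutralise with equimolar HCl, and quantify replicates by real-time PCR against a standard curve. With a free site, peptide can raise recovery from immune beads roughly 20-fold, although this is no cutoff. Pre-immune beads and the blocked aptamer should stay near background.

Assess target recognition by competition with recombinant PTEN and by pull-down with an antibody blot. Knockout tissue is the stronger test, since neither excludes additional targets. The laboratory should carry both probes into these tests.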